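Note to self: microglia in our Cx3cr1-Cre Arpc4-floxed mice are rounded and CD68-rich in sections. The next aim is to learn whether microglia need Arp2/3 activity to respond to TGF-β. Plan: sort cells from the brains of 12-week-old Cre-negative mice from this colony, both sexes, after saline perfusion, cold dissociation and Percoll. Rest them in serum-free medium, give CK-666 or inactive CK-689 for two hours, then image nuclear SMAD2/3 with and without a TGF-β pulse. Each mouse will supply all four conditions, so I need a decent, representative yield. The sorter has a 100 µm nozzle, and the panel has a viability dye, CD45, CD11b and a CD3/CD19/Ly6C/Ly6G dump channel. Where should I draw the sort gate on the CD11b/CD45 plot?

The rounded, CD68-rich cells belong to the mutants, but the animals going into this sort are Cre-negative adults. Their microglia should have working Arp2/3 and an ordinary surface profile, so I have little reason to expect the raised CD45 that might push mutant cells toward the macrophages. I expect one compact CD11b-positive cloud with low to intermediate CD45.

If I set the CD45 ceiling very low, I cut through that cloud, lose yield and select the dimmest cells, which may not represent the population's TGF-β response. As I raise it, recovery should plateau once the upper shoulder is included. Beyond that, I mainly add border macrophages and other leukocytes. The dump channel won't remove all of those, since many macrophages lack Ly6C, so taking every CD11b-positive cell buys little.

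Could the preparation shift the cloud? A long, warm digestion might alter activation and surface markers, but this dissociation is cold. Much older mice might have brighter CD45 and more autofluorescence, but twelve weeks is well short of that and past the developmental changes. Perfusion and the dump channel should deal with most blood cells, and any sex difference should fit inside a gate drawn around the whole population. A much narrower nozzle could stress the cells, whereas 100 µm is comfortable.

CK-666 arrives after sorting, so it cannot affect where cells fall. Splitting each brain four ways is also no reason to widen the gate, because I expect tens of thousands of cells, and nuclear imaging in small wells needs only a few thousand per condition.

I would sort live, single, dump-negative cells through the conventional CD11b-positive, CD45-low-to-intermediate gate, enclosing the entire main cloud and stopping below the separate CD45-high population. I am confident this suits these donors. My only check would be a brief acquisition from each mouse before collecting, to confirm that the boundary isn't clipping the upper shoulder of its microglia.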